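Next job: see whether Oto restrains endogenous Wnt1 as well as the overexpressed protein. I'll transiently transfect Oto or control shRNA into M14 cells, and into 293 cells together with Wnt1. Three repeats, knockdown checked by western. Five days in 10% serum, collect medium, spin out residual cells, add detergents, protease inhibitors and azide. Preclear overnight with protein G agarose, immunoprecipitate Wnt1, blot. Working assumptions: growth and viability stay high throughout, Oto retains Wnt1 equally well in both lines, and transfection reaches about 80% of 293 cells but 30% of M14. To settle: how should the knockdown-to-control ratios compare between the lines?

Wnt1 in the medium is the summed output of every cell making it, so each ratio depends on the fraction of producing cells that receive shRNA. Cotransfected plasmids mostly enter the same cells. In 293, nearly every Wnt1 producer should therefore carry shRNA, and the untransfected 20% hardly matter. In M14, all cells can make Wnt1, but 70% keep their Oto.

Could ruptured cells spill retained Wnt1 and mimic secretion? The spin would not remove that protein. However, a false increase needs appreciably more lysis with Oto shRNA than with control. Both arms receive the same transfection treatment, and growth and viability stay high throughout. A little shared leakage would pull the ratios slightly towards one, which gives no reason to change the prediction.

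If knockdown raises release per affected cell by a factor F, the 293 ratio should approach F, while the M14 ratio should be about 0.7 + 0.3F. For an illustrative fourfold effect, that gives roughly 4 in 293 and 1.9 in M14. Plasmid dilution over five days may soften both figures. The M14 western should likewise show only a modest fall in Oto, about 30% at best.

Expect both ratios above one, with 293 clearly higher. A smaller rise in M14 is just what equal retention of endogenous Wnt1 predicts at these transfection efficiencies.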